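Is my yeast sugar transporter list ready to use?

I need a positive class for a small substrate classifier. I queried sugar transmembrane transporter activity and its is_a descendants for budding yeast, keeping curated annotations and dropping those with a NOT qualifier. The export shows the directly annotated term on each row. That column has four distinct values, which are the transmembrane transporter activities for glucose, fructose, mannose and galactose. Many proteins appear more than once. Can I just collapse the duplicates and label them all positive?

Yes, you can. Collapse the rows by protein accession and use the list.

A descendant query goes wrong when a faulty link in the ontology brings in a term that does not fit your class. For instance, the 2025-03-16 Gene Ontology release puts glutamate-gated ion channels (GO:0004970) beneath amino acid transporters (GO:0015171), although glutamate merely opens them. Keeping curated annotations does not help there, because each protein is correctly annotated and the mistake lies between terms. The remedy is to read the contributing terms and subtract the misplaced branch before collecting proteins.

Your export already settles that question. Every protein entered through one of four terms, and each describes moving a sugar across a membrane. Glucose, fructose, mannose and galactose transport all belong in your class, so there is nothing to prune. Any other descendants contributed no proteins and cannot affect your labels.

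Record the release and query, and carry on with the classifier. As usual, keep close paralogues in the same cross-validation fold, since many yeast hexose transporters are very similar.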